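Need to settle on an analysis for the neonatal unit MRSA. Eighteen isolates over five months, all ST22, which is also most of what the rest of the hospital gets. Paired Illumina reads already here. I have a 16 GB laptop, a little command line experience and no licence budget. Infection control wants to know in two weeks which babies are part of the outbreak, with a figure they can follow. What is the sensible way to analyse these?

Use SNP mapping with Snippy, which is free and runs on your laptop through Bioconda. Add 10 to 20 ST22 genomes from elsewhere in the hospital if available, otherwise regional public ones, because background shows whether your cluster is distinctive.

Trim with fastp, require 30x coverage and map to HO 5096 0412, the EMRSA-15 reference. Run snippy-core, clean the full alignment, remove recombination with Gubbins, then use snp-dists and IQ-TREE. Galaxy is a free fallback if installation stalls.

Treat babies within about 15 SNPs, grouping apart from background and with plausible ward links, as probable outbreak cases. Review those up to 25 individually, and don't infer who infected whom.

For infection control, draw a timeline with one bar per baby's stay, coloured by cluster, marking the first positive swab.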